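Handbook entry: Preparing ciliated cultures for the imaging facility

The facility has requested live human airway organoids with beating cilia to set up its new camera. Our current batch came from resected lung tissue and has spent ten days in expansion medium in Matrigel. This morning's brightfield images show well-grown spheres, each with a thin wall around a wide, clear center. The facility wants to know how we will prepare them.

1. Review the images. Solid organoids, common from nasal swabs, probably lack room for inward-facing cilia and may need four days without growth factors first, although laboratories' results differ. These lung organoids are already hollow, so that step is unnecessary.
2. Switch directly to complete PneumaCult-ALI with 10 µM DAPT to promote ciliated cell differentiation.
3. Feed every other day to replenish the medium.
4. Inspect the luminal edges at about 400× and score the fraction of all organoids beating, to verify the batch before handing it over.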